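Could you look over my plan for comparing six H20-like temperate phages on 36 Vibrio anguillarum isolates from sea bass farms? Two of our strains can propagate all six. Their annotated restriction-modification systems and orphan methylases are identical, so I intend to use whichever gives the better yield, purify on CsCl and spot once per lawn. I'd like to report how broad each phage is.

Use both strains. Despite matching annotations and CsCl purification, stocks of these phages from different hosts can differ severalfold in spot range. Choosing by yield could leave you reporting only the narrow version.

1. Split each plaque-purified phage between the two hosts to make twelve stocks. This is the essential change.
2. Purify as planned and standardise to 10^9 PFU/mL.
3. Apply 10 μL to three lawns per isolate, each made with 0.3 mL of culture in 4 mL of 0.4% marine broth top agar. Distinguish clear, turbid and absent zones.
4. Spot dilutions and both uninfected host lysates as well. Claim infection only where plaques appear, and don't attribute a zone to phage on its own if the control reproduces it.
5. Sequence any discordant pair to check for mutations or contaminants. If neither turns up, a host-conferred, non-genetic trait is the leading suspect. Try exchanging hosts to learn whether the range follows.

Report twelve ranges, each identified by both phage and propagation strain.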